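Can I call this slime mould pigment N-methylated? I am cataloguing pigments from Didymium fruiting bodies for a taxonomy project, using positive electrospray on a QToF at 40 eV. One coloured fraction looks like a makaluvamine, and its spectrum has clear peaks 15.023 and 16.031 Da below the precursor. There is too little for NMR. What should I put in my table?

Writing "N-methyl" now could give your pigment a group it does not have. Even methyl-free makaluvamines shed •CH₃ and CH₄ at this energy, apparently by rearranging their core. Your accurate masses identify what left, but cannot show where it came from.

Check your mass error on a known compound and work out the precursor formula. Look for HCN and CH₃NO losses to support an unbranched makaluvamine. Then find the protonated core, expected at m/z 188.0818 without a methyl and 202.0975 with one.

If both precursor and core sit 14.0157 Da above those of the unmethylated parent, write "putative N-methyl", after considering O-methyl, S-methyl and side-chain carbon. A match to an N-methyl reference spectrum also qualifies. If both fit the methyl-free compound, write "putatively unmethylated" despite your two peaks. Otherwise, leave it unassigned.

The evidence behind these markers is limited, so try them on makaluvamines I (methyl-free) and A (N-methyl). Without NMR, you can state the methyl's position only by matching a standard's retention time and spectrum.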